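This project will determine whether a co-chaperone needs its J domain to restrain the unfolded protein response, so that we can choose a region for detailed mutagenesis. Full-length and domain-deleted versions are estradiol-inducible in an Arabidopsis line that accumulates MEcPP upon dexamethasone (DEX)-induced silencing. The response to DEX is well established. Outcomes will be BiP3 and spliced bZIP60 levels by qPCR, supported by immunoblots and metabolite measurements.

A quick analysis could declare the domain dispensable because markers fall with both versions. Yet estradiol can produce that fall without either construct, at unchanged silencing and MEcPP. As this rests on little evidence, we will measure it directly.

The initial run will include the untransformed silencing parent in preference to unstressed baselines. All three lines will receive DEX with estradiol or vehicle. Using Ct(reference) − Ct(marker), we will define each version's activity as its estradiol-associated change minus the parent's, with interaction confidence intervals. We will interpret the deletion only if the full-length version suppresses beyond the parental change.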